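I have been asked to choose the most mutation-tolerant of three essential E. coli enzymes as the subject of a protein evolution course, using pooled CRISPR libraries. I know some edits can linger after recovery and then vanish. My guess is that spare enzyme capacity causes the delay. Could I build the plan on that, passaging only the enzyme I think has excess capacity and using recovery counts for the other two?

I can't rest the design on that guess. Spare capacity might delay the harm from an edit, but deeper sequencing might also keep a declining variant in view longer. Even unequal losses wouldn't settle it if library size and depth differ.

What I can rely on is that early estimates run higher than late ones, by amounts that vary between libraries. Passaging only one would set its reduced fraction against two early fractions, and could change which enzyme I pick.

All three therefore get the same treatment: a recovery sample, overnight expansion to generation zero, and samples at 5, 10 and 15 generations. I'll subsample to equal reads per variant and follow synonymous and known lethal edits. Levelling off by about 15 generations is known for fabZ, lpxC and murA in SX43 in rich medium, so those controls will check the timing for mine. An early call would need evidence that lethal edits were already gone.

The later endpoint may discard viable slow growers, and it is practical without being proven more accurate. I'll choose the course enzyme by detected over designed edits at generation 15, recording each drop since recovery.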